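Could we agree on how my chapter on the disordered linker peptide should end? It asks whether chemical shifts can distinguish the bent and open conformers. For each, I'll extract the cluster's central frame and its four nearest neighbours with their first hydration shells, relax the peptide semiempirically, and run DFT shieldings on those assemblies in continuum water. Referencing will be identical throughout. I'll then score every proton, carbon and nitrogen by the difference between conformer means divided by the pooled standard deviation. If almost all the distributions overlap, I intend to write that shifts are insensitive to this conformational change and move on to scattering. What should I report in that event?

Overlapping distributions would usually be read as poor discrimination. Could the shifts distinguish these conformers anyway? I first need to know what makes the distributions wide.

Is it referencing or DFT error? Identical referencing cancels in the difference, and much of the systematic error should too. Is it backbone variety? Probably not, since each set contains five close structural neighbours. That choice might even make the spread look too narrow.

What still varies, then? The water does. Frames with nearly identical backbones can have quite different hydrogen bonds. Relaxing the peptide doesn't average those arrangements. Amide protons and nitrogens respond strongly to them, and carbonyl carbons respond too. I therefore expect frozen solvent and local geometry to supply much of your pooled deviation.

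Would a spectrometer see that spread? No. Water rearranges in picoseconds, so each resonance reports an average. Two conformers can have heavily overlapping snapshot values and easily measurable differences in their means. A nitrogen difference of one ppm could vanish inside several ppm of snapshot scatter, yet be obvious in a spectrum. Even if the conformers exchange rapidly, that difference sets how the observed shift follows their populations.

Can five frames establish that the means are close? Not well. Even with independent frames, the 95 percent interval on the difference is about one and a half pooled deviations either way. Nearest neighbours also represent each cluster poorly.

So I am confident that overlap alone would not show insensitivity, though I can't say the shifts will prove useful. What would let the chapter answer its question? A better functional is tempting, but it would see the same frozen waters and reproduce their scatter. A few extra frames would only measure that scatter more precisely, leaving it in your denominator.

The cheap test is to remove its source. Keep the peptides as relaxed inside their shells, delete the waters, and recompute the shieldings in continuum alone. Absolute amide proton shifts will suffer, but an offset common to both conformers cancels. It may not cancel for amides that swap water for an internal hydrogen bond, so treat those cautiously.

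Results with this approach vary between labs, so check it by comparing mean differences and pooled deviations separately, with and without water. If the deviations shrink and some nuclei separate, report those as candidate reporters that solvent scatter had hidden. If overlap persists, write that these calculations could not distinguish the conformers. Do that rerun before writing the ending or moving to scattering.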